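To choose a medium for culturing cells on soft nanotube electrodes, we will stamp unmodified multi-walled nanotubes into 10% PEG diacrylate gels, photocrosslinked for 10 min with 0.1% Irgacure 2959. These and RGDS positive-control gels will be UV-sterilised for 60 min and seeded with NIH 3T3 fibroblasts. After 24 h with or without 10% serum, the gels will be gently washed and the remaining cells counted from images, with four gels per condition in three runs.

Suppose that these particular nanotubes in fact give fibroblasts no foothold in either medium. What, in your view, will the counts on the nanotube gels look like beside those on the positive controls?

If the nanotubes offer no foothold, cells can stay on those gels only by gripping the PEG between them or by escaping the wash. A crosslinked 10% PEG diacrylate gel is highly hydrated and adsorbs little protein, so even the fibronectin and vitronectin in serum should give it little adhesiveness. Fibroblasts that settle on it remain round and tend to gather into loose clumps.

The step that might seem able to narrow the difference is the hour of UV sterilisation. To do so, it would have to make the PEG adhesive or destroy most of the RGDS. Germicidal UV may cause a little further crosslinking or oxidation, but the surface will still be hydrated PEG, and RGDS has no aromatic residues and absorbs very weakly at 254 nm. Neither change should be large enough to matter.

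A gentle wash may leave a few rounded cells or clumps in stamping marks or at the gel edges. Unattached cells move with very little flow, though, so these should amount to a small background. On RGDS gels, cells bind the peptide directly through their integrins and need no serum proteins to attach. With serum, they will spread and may roughly double in 24 h. Without it, they will divide little and some may die, giving a lower count that is still well above background. Four gels per condition in three runs should readily resolve a difference of this size.

The nanotube gels should therefore have very low counts in both media, with scattered round cells and many empty fields, beside plentiful spread cells on the positive controls. As a rough estimate, expect a tenth of the matching control count or less, with the largest absolute gap in serum.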